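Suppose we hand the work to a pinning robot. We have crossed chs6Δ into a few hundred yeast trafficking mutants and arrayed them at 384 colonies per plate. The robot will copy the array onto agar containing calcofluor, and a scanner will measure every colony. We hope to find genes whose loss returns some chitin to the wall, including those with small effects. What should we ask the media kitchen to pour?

Order synthetic complete agar, buffered with 70 mM potassium phosphate at pH 7.0, containing about 50 µg/mL calcofluor. The buffer keeps the dye dissolved. Your scanner cannot measure inhibition that never happens, and on YPD this dose can leave partial suppressors looking resistant. Doubling it can shrink colonies that gained no chitin. Divide each colony's size by its size on matching dye-free agar, then compare with chs6Δ. Evidence is sparse, so first pin a known weak suppressor and a nonspecific control to check the dose, and confirm hits by measuring chitin.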